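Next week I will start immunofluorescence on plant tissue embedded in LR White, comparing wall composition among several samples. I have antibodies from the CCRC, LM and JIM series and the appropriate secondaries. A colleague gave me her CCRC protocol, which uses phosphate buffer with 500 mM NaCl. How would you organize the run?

Put the LM and JIM antibodies on separate slides, and use 100 mM NaCl for all their washes and their secondary dilution. Keep 500 mM for CCRC.

High salt can make these rat antibodies label faintly or variably while the mouse CCRC antibodies stay bright, mimicking missing epitopes or a failed secondary. Before accepting either explanation, compare adjacent sections at both concentrations, with identical imaging and with positive and no-primary controls. Recovery of specific signal points to salt. That comparison is worthwhile because the advice rests on limited bench experience, and individual antibodies may differ.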